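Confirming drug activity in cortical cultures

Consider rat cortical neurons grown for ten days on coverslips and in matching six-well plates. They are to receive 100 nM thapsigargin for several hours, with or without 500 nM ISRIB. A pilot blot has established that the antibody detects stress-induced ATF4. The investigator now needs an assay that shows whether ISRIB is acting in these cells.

Measure neuronal translation by homopropargylglycine incorporation alongside ATF4. Under these conditions, ISRIB can partly restore protein synthesis while barely lowering neuronal ATF4, although it suppresses ATF4 in neighboring non-neuronal cells and HEK293 cells. A blot alone may therefore make working drug appear inactive. Verify the stock in HEK293 cells, and include a PERK inhibitor, which does suppress neuronal ATF4 and so is not equivalent to ISRIB. Recovered translation indicates activity even when ATF4 persists. Evidence is sparse and laboratories disagree, so check both outputs in your own preparation.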